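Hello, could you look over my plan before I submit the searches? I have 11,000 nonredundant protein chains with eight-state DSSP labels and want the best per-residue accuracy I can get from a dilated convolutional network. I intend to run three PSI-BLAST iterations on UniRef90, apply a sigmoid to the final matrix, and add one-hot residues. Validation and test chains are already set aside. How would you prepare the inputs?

I would stop at two rounds and keep both profiles. Round three alone can cost a point or two, probably because its more distant hits differ in local structure.

Use `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round` with `-out_ascii_pssm`, allowing thousands of hits. Give the network both 20-column log-odds blocks alongside your one-hot residues. Keep the values raw, which may help slightly because a sigmoid makes strong scores look alike.

The evidence across labs is mixed, so check this against your original plan on validation data, over several seeds, before touching the test set.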